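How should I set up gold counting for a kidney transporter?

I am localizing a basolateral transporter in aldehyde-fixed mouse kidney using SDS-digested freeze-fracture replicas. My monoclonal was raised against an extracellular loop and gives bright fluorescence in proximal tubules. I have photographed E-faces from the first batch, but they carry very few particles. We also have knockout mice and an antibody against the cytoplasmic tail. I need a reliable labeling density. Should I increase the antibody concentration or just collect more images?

Best answer: Before doing either, put the same grids back in the microscope and examine the P-faces. Extracellular epitopes normally label the exoplasmic E-face, but choosing a face from the immunogen alone can cost you nearly the whole signal. The Kv4.2 monoclonal K57/1 was also raised against an extracellular loop, and in fixed rodent brain its specific labeling is on the protoplasmic P-face.

That behavior is unexplained, and the evidence concerns just one antibody. Yours could simply work poorly on replicas. Here is how to find out.

1. Look for electron microscopy with your exact clone in similarly fixed tissue, and give it more weight than the topology diagram.
2. Photograph both faces of basolateral membranes, selecting fields without regard to gold. Calculate particles per square micrometer separately for each face.
3. Label parallel replicas with the tail antibody. It should mark the P-face and show you the distribution to compare against.
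4. Check by another method. Cryoprotect fixed sections in sucrose, permeabilize them by freeze-thawing, and run pre-embedding immunogold with each antibody. Score both sides of the membrane, using only clean cross-sections where you can distinguish cytoplasm from the narrow spaces between infoldings.
5. Process knockout kidney identically, preferably identifying proximal tubules with an independent marker. Accept P-face labeling by your monoclonal if it disappears there and matches the tail antibody. Gold that persists in the knockout should be treated as background.
6. Measure your final density on whichever face carries the validated signal. If you later add a marker that labels the opposite face, use matched complementary replicas.

If neither face rises above knockout levels, go on to titrate the antibody and adjust fixation or digestion. If the P-face does prove to be labeled, report the immunogen and the observed face separately. The knockout shows that labeling depends on your transporter, but it does not identify the bound epitope or establish a different topology.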